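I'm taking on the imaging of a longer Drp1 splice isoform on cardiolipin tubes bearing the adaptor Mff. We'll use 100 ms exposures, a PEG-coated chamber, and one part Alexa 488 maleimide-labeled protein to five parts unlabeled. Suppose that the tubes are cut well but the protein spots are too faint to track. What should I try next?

Raising the labeled share is tempting, but I'd have evidence only that the pool works. Unmodified molecules can conceal the failure of modified ones by doing their job. Faint spots could therefore mean that scaffolds exclude my probe, and adding more at the expense of good protein might just reduce cutting.

With isoform 3, this dye can destroy lipid-stimulated GTPase activity and sometimes binding. Reports conflict, and another isoform with an adaptor needs its own comparison.

So I'll first give the probe ten minutes alone on our tubes, wash, and check binding. Next I'll compare its GTP hydrolysis with unlabeled protein's, each at 1 µM, with and without our Mff liposomes. If only the unlabeled protein is stimulated, I'll screen BODIPY-FL iodoacetamide and both mEGFP orientations likewise, watching for aggregates. A passing C-terminal fusion would start at 1:1, with its share lowered if cutting suffers.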